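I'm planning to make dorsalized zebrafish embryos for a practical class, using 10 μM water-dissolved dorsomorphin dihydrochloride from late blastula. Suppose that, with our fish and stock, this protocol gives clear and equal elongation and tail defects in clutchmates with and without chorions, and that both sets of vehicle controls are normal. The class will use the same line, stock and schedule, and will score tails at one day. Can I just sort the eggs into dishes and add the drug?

Yes, you can leave them in their chorions.

The time to worry is when you use this salt in water, at this dose and stage, with no evidence that your intact embryos respond. It moderately dorsalizes dechorionated zebrafish, and keeping the chorions on can take away much of that effect. Someone who saw nearly normal embryos under those conditions should repeat with the chorions off before increasing the concentration.

Your description includes the comparison that decides the matter. Siblings are clearly and equally dorsalized either way, and the controls develop normally. Because the class will use the same fish, stock and timing, that comparison applies directly. Peeling a whole class's worth of embryos would cost you time and give beginners more fragile material, without improving the phenotype.

Sort the fertilized eggs into dishes. At late blastula, dilute a 10 mM stock 1:1000, which is 20 μL in a 20 mL dish, and give the control dishes 20 μL of water. Incubate as usual and have the students score the tails the next day.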